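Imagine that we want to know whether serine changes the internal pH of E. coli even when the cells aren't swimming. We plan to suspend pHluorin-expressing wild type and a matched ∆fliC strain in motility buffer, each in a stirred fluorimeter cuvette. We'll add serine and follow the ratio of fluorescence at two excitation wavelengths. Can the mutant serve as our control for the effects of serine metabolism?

Yes, it can. Ask yourselves whether there are cells in the place the light comes from. That becomes a problem in a shallow chamber with an agarose plug, where ∆fliC cells are absent from the zone beside the gel at 20 minutes. Fluorescence collected there tells you nothing about their pH, and you need swimming controls to judge accumulation.

Our cuvette, though, is stirred. Mixing carries both strains through the beam, and there is no plug edge to approach. The mutant contributes signal just as its parent does.

So we proceed normally. Match the cell densities, record a starting trace, and add the same amount of serine to each cuvette. Give a second portion of each strain the same volume of buffer. Subtract background at both wavelengths, take the ratio, and convert it to pH with your calibration curve. Then subtract the change after buffer from the change after serine. A response that persists in ∆fliC doesn't require swimming. We keep the mutant as our metabolism control.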